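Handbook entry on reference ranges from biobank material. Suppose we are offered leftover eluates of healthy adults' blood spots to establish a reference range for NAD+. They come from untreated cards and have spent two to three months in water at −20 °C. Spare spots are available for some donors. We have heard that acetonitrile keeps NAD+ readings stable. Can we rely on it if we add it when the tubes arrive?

Acetonitrile reliably prevents the storage rise in these eluates, but only when it goes in before freezing. Without it, readings reach about 1.5 to nearly 3 times their original level within a couple of months.

1. Exclude the leftovers. Late solvent does not reverse the increase, and an inflated range would make healthy people tested promptly look deficient.

2. Do not rescale their values. The increase varies too much for one divisor, and the readings are not lower bounds.

3. Use spare spots only if their storage has been validated. Otherwise collect again, preferably on DMPK-B cards kept at 4 °C, whose eluates do not rise in water. Keep to the card type that future patients will use, since cards affect recovery.

4. Analyse new eluates immediately, or add two volumes of acetonitrile before freezing, so that the rise is prevented.

5. Verify local handling with a few donors. Freeze portions with and without solvent for the intended time, and require 85–115% of the immediate reading. Include fresh blood, as untreated cards start about a quarter low.

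Decline the eluates and build the range from new extractions.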